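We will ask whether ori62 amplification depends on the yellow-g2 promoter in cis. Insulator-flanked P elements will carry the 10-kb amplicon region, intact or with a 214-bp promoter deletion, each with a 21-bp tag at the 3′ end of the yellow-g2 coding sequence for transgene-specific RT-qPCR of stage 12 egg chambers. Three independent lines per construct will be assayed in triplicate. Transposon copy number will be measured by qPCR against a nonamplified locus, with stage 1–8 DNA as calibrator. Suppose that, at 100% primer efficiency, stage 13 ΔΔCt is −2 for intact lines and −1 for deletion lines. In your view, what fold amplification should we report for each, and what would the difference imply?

At 100% efficiency, relative copy number is 2 raised to the power of −ΔΔCt. Normalising to a nonamplified locus corrects for DNA input, and the stage 1–8 calibrator sets the transposon's copy number before amplification to one. A ΔΔCt of −2 therefore corresponds to fourfold amplification, and −1 to twofold.

Could the 21-bp tag be responsible for the reduction? It is present at the same position in both constructs, so any general effect on transcription or amplification is shared. It would have to affect the deletion construct selectively to create the difference, and there is little reason to expect that from a short insertion at the far end of the coding sequence. The tagged intact construct also amplifies fourfold, so the tag evidently permits origin firing. The comparison isolates the 214-bp deletion, while the insulators and three independent lines per construct guard against insertion-site effects.

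The endogenous yellow-g2 copies remain available to supply the gene product in both sets of flies, which supports an effect in cis. The stage 12 RT-qPCR will show how far the deletion lowers transgene transcription.

Report fourfold amplification for intact lines and twofold for deletion lines, with the variation among lines. The deletion halves stage 13 copy number, equivalent to about one fewer round of origin firing. The promoter region is thus needed in cis for full ori62 amplification, although some amplification persists without it.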